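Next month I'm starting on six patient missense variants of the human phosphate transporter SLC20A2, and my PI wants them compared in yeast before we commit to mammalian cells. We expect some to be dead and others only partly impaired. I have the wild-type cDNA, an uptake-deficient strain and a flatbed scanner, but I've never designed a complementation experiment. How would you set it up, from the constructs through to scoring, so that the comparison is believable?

First establish that wild-type SLC20A2 rescues your strain, because human transporters often traffic poorly in yeast. Pilot it against empty vector and constitutive PHO84 before making variants.

- Use one low-copy vector with a constitutive promoter, such as TDH3, and a tag shown not to impair rescue. Include a known dead variant and a benign one, and sequence every plasmid.
- If the strain depends on GAL-PHO84, maintain it on galactose and assay on glucose.
- Use phosphate-free medium supplemented with 0, 0.1, 0.3, 1, 3 and 10 mM phosphate. PiT2 is sodium-coupled, so pilot pH 5.5 to 7 with 0 to 100 mM added NaCl. Choose conditions where wild type is just short of maximal growth, which exposes partial defects.
- If your strain lacks all five transporters, pour matched plates with 1 mM glycerol-3-phosphate, added filter-sterilized after cooling. It supports basal growth, so weak variants that otherwise look dead may outgrow the vector. It may not help PiT2, so check it in the pilot, and count only an advantage that depends on phosphate.
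- Wash three independent transformants per construct, starve them of all phosphorus for four hours, and spot 5 µL of fivefold dilutions from OD600 0.5. Put controls on every plate and repeat on three days.
- Scan daily from days two to six at 30°C with fixed settings. Measure one unsaturated dilution blind in ImageJ, scaling vector to 0% and wild type to 100% on each plate, with experiments as replicates.
- Check abundance and localization to distinguish missing protein from defective transport.

If wild-type rescue stays weak, try codon optimization or a high-copy vector, then move to mammalian uptake assays, since a narrow window cannot rank partial variants.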